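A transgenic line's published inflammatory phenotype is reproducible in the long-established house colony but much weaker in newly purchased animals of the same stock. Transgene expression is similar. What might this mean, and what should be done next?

The phenotype probably depends on something besides the transgene, most likely the house colony's microbiota. Organisms such as Helicobacter, segmented filamentous bacteria and murine norovirus can strongly influence inflammation and are often absent from supplier animals. Genetic divergence is next, since a long-established colony can gain or lose modifiers through drift, backcrossing or an unrecorded cross. Age, previous diet and shipping stress may also contribute.

Start by freezing faeces and DNA from both groups before mixing them. Compare pathogen PCR panels, review breeding records and run a SNP panel that distinguishes substrains. On a C57BL/6 background, test each animal for the Nnt deletion carried by 6J but not 6N. Include the purchased mice, since a transgenic sold as 6J can retain intact Nnt from mixed founders. A difference would show that the stocks differ genetically, but would not prove that Nnt is the cause.

Then compare age- and sex-matched house mice, purchased mice kept separate, and purchased mice given house bedding or co-housed for about four weeks, ideally from weaning. Use several cages per group, include non-transgenic controls and score blind. Bedding transfer avoids fighting between adult males.

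If exposure strengthens the phenotype, a microbial cause is likely, and faecal transfer can confirm it. If not, foster newborns onto house dams, since some effects require early colonisation, and intercross the stocks to see whether severity segregates among F2 littermates.

Avoid replacing or rederiving the house colony until this is settled, as either could erase the phenotype. The published result may well hold, but any such dependence should be reported.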